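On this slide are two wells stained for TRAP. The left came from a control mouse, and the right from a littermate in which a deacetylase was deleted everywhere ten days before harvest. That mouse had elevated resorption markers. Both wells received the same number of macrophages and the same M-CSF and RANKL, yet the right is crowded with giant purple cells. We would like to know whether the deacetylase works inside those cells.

This picture cannot tell us. Those precursors lived in a mutant mouse, and its influence could explain every extra osteoclast, even in identical medium. We don't know how frequently that happens, so move the deletion into the dish. Take macrophages from floxed CreERt2 mice never given tamoxifen, apply 4-hydroxytamoxifen or vehicle, verify the loss, and differentiate them. Subtract whatever the drug does to Cre-negative cells. If the excess remains, you have support for an intrinsic role. If it vanishes, suspect other cells, remembering that culture misses earlier progenitors and some signals.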